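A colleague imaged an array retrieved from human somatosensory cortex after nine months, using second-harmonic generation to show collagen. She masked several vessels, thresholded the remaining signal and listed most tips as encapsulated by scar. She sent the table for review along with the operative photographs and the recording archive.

Most people would threshold the collagen first, but normal pia pulled off at removal also covers tips with collagen. Restore the vessels, trace them facing the tips, and overlay the mirrored traces on the implant site in the pre-insertion photograph. Matching paths indicate pia, which should leave the fibrosis score, although scar may coexist. This test is barely validated, so confirm that shifted overlays fit worse. Then check those electrodes' recordings. Large spikes, including in late sessions, support displacement at removal over failed penetration. Poor recordings settle neither.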